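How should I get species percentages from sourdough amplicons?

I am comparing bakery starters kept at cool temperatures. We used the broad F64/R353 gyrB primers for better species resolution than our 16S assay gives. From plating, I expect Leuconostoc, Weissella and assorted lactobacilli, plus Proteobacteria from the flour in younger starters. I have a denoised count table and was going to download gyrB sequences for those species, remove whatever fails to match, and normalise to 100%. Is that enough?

Best answer: Download parE too, and count it. Your primers amplify this gyrB paralogue in Firmicutes, and in the family containing Leuconostoc and Weissella it makes up around 60–90% of reads. Your filter could shrink their counts 2.5- to 10-fold. Lactobacilli lose differing amounts and Proteobacteria lose nothing, so normalising afterwards cannot repair the profile.

Take both genes from several genomes per species, trim them to the amplicon, and assign against the whole set, choosing cutoffs from distances within and between species. Then use:

abundance = (species gyrB reads + species parE reads) / (all gyrB and parE reads in the starter)

It may look like double counting, but pooled values do not generally run high, so don't divide by two. Separate the genes only when counting lineages. Also check that each species' parE fraction stays fairly stable across starters, as large swings suggest low counts or misassignment.

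The result is semiquantitative, and I would not assume it is validated for sourdough. Include a mock community and compare with your 16S assay, which can also reveal genera these primers miss.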